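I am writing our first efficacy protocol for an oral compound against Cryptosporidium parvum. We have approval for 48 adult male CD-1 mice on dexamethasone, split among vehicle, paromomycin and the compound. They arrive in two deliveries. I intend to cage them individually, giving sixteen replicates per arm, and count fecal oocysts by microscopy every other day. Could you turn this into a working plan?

The most valuable change is to house these mice four to a cage. Sixteen independent controls are little help if six or seven never shed and overall output drops something like tenfold, which is a realistic outcome of solitary housing. You could lose more power than independence buys and discard a useful compound.

First, form twelve compatible groups of four and maintain them throughout. Watch the males for fighting, and do not assume that pairs are an equivalent fallback.

Second, randomize entire cages within each delivery, ideally two per arm per delivery. Lots differ in gut microbiota, and sharing a cage will not necessarily erase the differences.

Third, identify each mouse and sample it on every collection day, either directly or during ten minutes in a clean beaker. Infection within one cage can range from undetectable to fatal.

Fourth, obtain shedding and variance estimates from pilot controls housed the same way. Provisionally, allow for 90–95% shedding in groups. Should separation prove unavoidable, use 55–60%, and also test power at 40% and with greatly reduced counts.

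Fifth, inflate the ordinary sample size by 1 + 3ρ for cages of four, with ρ being the within-cage correlation. A requirement of twelve independent mice becomes 21 at ρ = 0.25, or six cages per arm. Explore several correlations and seek approval for more cages if necessary.

Sixth, compute each mouse's mean over time, keep the nonshedders, and model log(mean + 1) with treatment, delivery and a random cage effect.

Finally, establish that vehicle mice shed as often and as heavily as planned before judging either drug. Confirm a selection of positive and negative samples by flow cytometry or quantitative PCR, and document housing, separations and deaths.

These expectations rest on sparse evidence that does not cover drug responses. If your own singly caged controls prove to shed consistently, your original layout is acceptable.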